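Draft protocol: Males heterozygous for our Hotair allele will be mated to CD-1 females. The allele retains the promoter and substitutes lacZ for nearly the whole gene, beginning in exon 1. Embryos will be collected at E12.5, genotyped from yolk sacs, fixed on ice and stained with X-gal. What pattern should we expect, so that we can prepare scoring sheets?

Comments: The draft relies on a promoter to behave normally without the sequence that follows it. Transcribed regions can carry regulatory and splicing signals, and a marker deprived of them may stay silent where the intact gene is active. With Hotair's first intron and most of its exons removed, sheets based on the RNA's distribution would probably make a sound stain look botched.

Expect little or no specific staining. Near-complete Hotair replacement fails as a reporter, although the explanation above is untested. Tail bud and genital tubercle staining belongs to a smaller replacement starting in exon 2. Both alleles transform the tail vertebrae in homozygotes, so that phenotype offers no reassurance.

1. Map your breakpoints, and identify the allele behind any reference image.
2. Before preparing sheets, stain about five E12.5 heterozygotes for up to 24 hours, alongside wild-type littermates and a proven lacZ line.
3. Allow "no specific staining" as an outcome.
4. Check Hotair RNA in stage-matched wild types.
5. If RNA is present and the control stains but heterozygotes are blank, map by in situ hybridization and reserve this line for phenotyping.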